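A chromatographic peak that refuses to move suggests an enzyme that has done nothing. Yet when an enzyme adds neutral sugars and charged units in turn, their effects on anion-exchange retention can cancel. Short products then emerge alongside the starting material, and real activity goes unrecorded.

Plant engineers can be fooled in the hopeful direction. A PCR product of the predicted length seems to announce a gene replacement, but donor DNA can assemble the same junction and settle elsewhere in the genome. Both tests give one answer for two different realities, however carefully they are repeated.

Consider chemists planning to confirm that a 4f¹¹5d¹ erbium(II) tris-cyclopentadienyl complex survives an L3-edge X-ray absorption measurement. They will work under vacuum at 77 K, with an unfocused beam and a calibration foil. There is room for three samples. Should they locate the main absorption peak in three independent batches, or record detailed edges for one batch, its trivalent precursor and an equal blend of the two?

Like the lengthened chain, the reduced complex appears almost where its starting material does. Its extra electron occupies a diffuse 5d orbital and lowers the peak by an electronvolt or less, far short of the 7–8 eV familiar from 4f reduction. Three sound batches could all look oxidized, and their agreement would only make the mistake more persuasive.

The second design gives access to a better clue, known from observation. The precursor has a slight shoulder 2–3 eV below its peak, which reduction removes. Plotting the second derivative turns that shoulder into a distinct dip. The chemists should choose the lightest smoothing that makes the precursor's dip reproducible, and apply it to all three spectra. A clear dip in the precursor, a shallower one in the blend and none in an equally clean sample spectrum identify the complex as predominantly divalent.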